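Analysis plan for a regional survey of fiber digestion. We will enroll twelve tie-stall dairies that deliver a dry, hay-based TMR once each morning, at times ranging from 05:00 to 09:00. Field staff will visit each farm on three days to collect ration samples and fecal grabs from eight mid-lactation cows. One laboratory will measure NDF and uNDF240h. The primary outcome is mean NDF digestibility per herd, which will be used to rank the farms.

Visits will take place eight hours after each farm's feed delivery, when samples should approximate the daily mean. Fecal uNDF240h, and hence calculated digestibility, tends to bottom out 0–4 hours after feeding and peak near 12 hours, so visiting in route order could create false rankings. Farms unavailable then will supply 12- and 24-hour samples for averaging.

Digestibility (%) will equal 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)], using dry matter concentrations. Because this timing is only lightly tested, we will check it against round-the-clock composites from several cows.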